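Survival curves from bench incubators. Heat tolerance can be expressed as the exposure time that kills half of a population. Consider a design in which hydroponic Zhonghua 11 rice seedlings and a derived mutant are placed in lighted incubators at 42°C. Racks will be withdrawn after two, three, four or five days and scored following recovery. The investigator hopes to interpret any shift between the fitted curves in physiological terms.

A single pair of curves combines heat injury with dehydration, since shoots dry even while roots stand in solution. Saturated air improves this cultivar's survival and narrows a water-conserving mutant's lead. Therefore, fit curves for each genotype at both 65% and 100% relative humidity, extending exposures until survival falls below half. Log leaf and solution temperatures, and follow leaf relative water content through 36 hours. Where the mutant stays wetter at 65% and the curves draw together at saturation, assign part of its tolerance to water conservation.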